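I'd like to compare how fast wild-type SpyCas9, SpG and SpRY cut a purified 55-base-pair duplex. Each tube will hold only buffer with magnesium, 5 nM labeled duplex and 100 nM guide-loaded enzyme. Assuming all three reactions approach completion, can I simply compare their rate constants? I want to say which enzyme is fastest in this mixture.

Yes, compare the rate constants. Rates mislead when reactions finish at different levels, as can happen with abundant background DNA. Sheared salmon sperm DNA, for instance, can leave wild-type Cas9 with a much lower plateau than the same mass of plasmid does, while their fast-phase rates look alike. Your duplex is the only DNA in the tube, and with every reaction approaching completion there is no difference in plateau for a rate to conceal.

Start each reaction the same way, at the same temperature and with the same guide. Quench enough early samples to define the rise for the fastest enzyme, and follow the slowest until it levels off. Calculate product divided by product plus remaining substrate, and fit F(t) = A(1 − exp(−kt)). Add a second exponential only if the data clearly require one. Repeat with independently assembled reactions so that you can put an uncertainty on each constant.

Then rank the three enzymes by their observed rate constants, and present the result as their cleavage speed on this purified duplex.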